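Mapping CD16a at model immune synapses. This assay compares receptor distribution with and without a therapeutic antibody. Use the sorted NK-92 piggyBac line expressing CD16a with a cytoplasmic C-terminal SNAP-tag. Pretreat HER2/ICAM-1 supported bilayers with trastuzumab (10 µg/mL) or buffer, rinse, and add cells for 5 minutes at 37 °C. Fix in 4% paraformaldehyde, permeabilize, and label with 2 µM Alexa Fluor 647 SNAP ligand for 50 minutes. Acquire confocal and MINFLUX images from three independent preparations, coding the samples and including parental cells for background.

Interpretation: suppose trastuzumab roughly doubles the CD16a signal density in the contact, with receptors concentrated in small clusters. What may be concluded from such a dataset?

The SNAP-tag adds about 20 kDa to a short cytoplasmic tail and could alter signalling. However, CD16a binds IgG through its ectodomain and signals through CD3ζ and FcRγ, with which it associates in the membrane. The tag leaves those regions intact and is present in both conditions. To invalidate the comparison, it would have to create antibody-dependent accumulation by itself, which is implausible when binding to immobilised Fc already explains it. A killing assay would be needed only to extend the claim to cytotoxic function.

Fixation and permeabilisation also do more than preserve cells and admit dye. Paraformaldehyde can leave some membrane proteins mobile, and detergent could extract free receptors more readily than engaged ones. A false doubling would require about half the control receptors to be lost while engaged receptors were retained. That is unlikely for a fixed transmembrane protein carrying a lysine-bearing cytoplasmic domain. The ligand is monovalent and added after fixation, so it cannot crosslink receptors as a staining antibody might, while parental cells reveal nonspecific dye binding.

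Finally, Alexa Fluor 647 blinks, so one molecule can produce a small cloud of MINFLUX localisations. This matters for the smallest apparent clusters, and repeated detections must be grouped before counting. It cannot explain a doubling of confocal intensity or groups of separately resolved molecules. Incomplete labelling and interactions between closely spaced dyes would tend to undercount receptors.

The dataset would support the conclusion that HER2-bound trastuzumab enriches tagged CD16a roughly twofold in the NK-92 contact within five minutes, with the receptors arranged in small clusters. Saying that trastuzumab creates or tightens those clusters requires comparison with the buffer condition at matched density, since more receptors naturally have closer neighbours. Exact cluster stoichiometry and effects on killing remain separate questions, but the recruitment result stands.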